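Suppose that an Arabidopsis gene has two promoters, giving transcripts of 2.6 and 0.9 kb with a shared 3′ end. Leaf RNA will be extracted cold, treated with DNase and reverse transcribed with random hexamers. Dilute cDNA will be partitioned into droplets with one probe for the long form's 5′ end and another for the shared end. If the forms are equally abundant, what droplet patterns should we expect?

It is tempting to predict equal numbers of double-positive and 3′-only droplets. Notice, though, that the molecules are transcribed into another material before they are sorted. A connection between two sites survives such a step only if a single product covers both.

Hexamers start synthesis at many positions, so one long transcript can yield separate cDNAs that enter separate droplets. We should suspect a shortage of double positives, an excess of 3′-only droplets, and some 5′-only droplets that fit neither transcript. The downstream promoter would receive too much credit. The size of the error cannot be calculated beforehand.

Both two-step and one-step RT-ddPCR can make complete RNA appear partial, with unexplained differences between laboratories. For overlapping mammalian transcripts, a single gene-specific primer and a processive enzyme can preserve linkage over nearly 3 kb. In leaves, that is a starting point to be tested. Place the primer just downstream of the shared amplicon, copy about 500 ng of RNA with SuperScript IV in a tube, and dilute until fewer than 20% of droplets are positive for any target. Before interpreting the leaf samples, put a synthetic 2.6 kb transcript through the same procedure. Its Poisson-corrected intact fraction should approach the value obtained by electrophoresis.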